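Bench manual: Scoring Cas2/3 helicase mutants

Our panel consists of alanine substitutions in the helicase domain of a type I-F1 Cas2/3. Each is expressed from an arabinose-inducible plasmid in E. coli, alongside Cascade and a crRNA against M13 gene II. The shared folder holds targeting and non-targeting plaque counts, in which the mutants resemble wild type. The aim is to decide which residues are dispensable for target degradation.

1. Test targeting crRNA alone, with Cas2/3, with Cascade, and with both. Cascade can stop M13 unaided. If it protects fully, the existing counts cannot demonstrate even residual activity, and lowering Cas2/3 expression will not help.

2. Move to transformation, where efficient interference needs Cas2/3. Give each strain a multicopy plasmid with the PAM and fully matched protospacer, and separately a non-target plasmid. Plate dilutions with inducer, selecting for every plasmid.

3. Calculate non-target over target colonies per microgram in at least three independent experiments. The ratio corrects for differences in competence.

4. Above all, score mutants against Cascade alone as well as wild type. Cascade partly blocks transformation, so only additional interference counts. These controls must differ by clearly more than replicate scatter.

5. Verify degradation directly with 5 nM target plasmid, 30 nM Cascade and up to 1 µM Cas2/3 for an hour at 37 °C. Supply 2 mM ATP with a regenerating system, and screen cobalt, manganese and nickel, because magnesium may not support cutting. Non-target DNA should survive.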